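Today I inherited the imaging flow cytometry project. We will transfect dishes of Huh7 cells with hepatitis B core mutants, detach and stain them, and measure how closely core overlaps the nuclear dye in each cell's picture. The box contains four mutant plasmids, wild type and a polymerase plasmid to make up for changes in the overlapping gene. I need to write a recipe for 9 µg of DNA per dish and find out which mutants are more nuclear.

My instinct is to use plenty of polymerase so that no cell misses out. But polymerase tends to keep core in the cytoplasm, and photographing thousands of cells would only measure that bias more precisely.

I want its plasmid below a fifth of the core plasmid's mass, or below a sixth of the total. My ceiling is therefore 1.5 µg, and I'll begin with 1 µg polymerase and 8 µg core plasmid.

The cutoff is a rule of thumb from one construct. I'll check it on a nuclear mutant with 0, 0.25, 0.5 and 1 µg polymerase, leaving core unchanged and filling with empty vector. If overlap with the dye drops as polymerase rises, I'll use less.

I also can't draw my gate assuming wild type is a cytoplasmic control. It may be quite nuclear in early harvests or dim cells. I'll survey a few doses and times, then match dose, harvest and antibody across constructs, saving cells for a Western to compare expression. Anything that looks cytoplasmic gets rerun without polymerase.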